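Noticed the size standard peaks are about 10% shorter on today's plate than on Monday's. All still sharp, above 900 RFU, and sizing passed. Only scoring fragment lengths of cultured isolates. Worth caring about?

No, go ahead and score the plate. A 10% shift in height is normal variation between runs, usually from small differences in injection or in pipetting the standard into the formamide. Fragment length comes from migration relative to the standard, so sharp peaks above 900 RFU that pass sizing give you all you need.

I'd only look into it if the heights kept falling over successive plates, the peaks broadened, or sizing began to fail. In that case, fresh formamide and standard would be the first things to try.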